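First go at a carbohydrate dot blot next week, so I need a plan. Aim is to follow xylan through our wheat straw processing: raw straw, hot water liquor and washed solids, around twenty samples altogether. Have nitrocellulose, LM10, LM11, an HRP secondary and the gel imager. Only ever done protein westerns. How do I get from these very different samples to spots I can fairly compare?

Turn everything into a similar alkaline extract, then compare dilution series against one standard.

Dry and finely mill the straw and solids, wash with 70% ethanol and acetone, and dry again. Extract 10 mg overnight at room temperature in 1 mL of 4 M KOH with 1% sodium borohydride. Spin, then slowly neutralize the supernatant with acetic acid on ice in a hood, as it releases hydrogen. Freeze-dry measured volumes of liquor and extract likewise, skipping the washes. Record all masses and volumes.

Dilute tenfold, then make five fivefold dilutions. Spot 1 µL in duplicate onto dry nitrocellulose, with wheat arabinoxylan, beechwood xylan and a blank on every membrane. Dry overnight, block for an hour in PBS with 5% milk, and probe separate membranes with LM10 or LM11 at 1:10 for 90 minutes. Finish as for a western, avoiding saturation. Check that your secondary is anti-rat.

Read spots within the standard's linear range and calculate back to xylan equivalents per gram of starting straw. LM10 favors sparsely substituted xylan, while LM11 also binds arabinoxylan.

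Short fragments in the liquor stick poorly, so a faint spot can hide plenty of xylan. For a mass balance, measure xylose after acid hydrolysis. Pilot one sample of each type before committing all twenty.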